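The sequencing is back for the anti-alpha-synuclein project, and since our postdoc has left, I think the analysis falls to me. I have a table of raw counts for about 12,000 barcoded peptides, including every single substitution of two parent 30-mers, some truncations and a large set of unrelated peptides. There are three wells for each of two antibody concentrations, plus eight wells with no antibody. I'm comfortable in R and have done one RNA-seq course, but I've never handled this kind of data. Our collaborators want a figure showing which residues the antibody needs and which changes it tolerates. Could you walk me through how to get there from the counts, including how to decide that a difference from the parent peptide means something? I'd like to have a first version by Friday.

Aim for a heatmap of each substitution's log2 binding relative to its parent. You can get there with edgeR and limma, much as in RNA-seq, so Friday is realistic.

First, annotate each peptide with its parent, position and substitution. Check read totals and replicate correlations, and confirm that the parents are clearly enriched over the no-antibody wells. A parent that doesn't bind can't be mapped. Drop peptides averaging under about 20 reads in the controls, but keep those that are low only with antibody, since they may be your most informative variants.

Next, calculate normalisation factors from the unrelated peptides alone, because strong binders distort total counts. Run voom and lmFit with three groups (no antibody, low and high), then contrast each concentration with no antibody. Subtract the parent's log2 enrichment from each variant's, using the median if you have several parent copies.

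To test those differences, subtract the parent's log2 count from each variant's within every well and refit the same contrasts, using eBayes with trend=TRUE on that matrix. This carries the parent's noise into the comparison. I'd call a change meaningful at twofold or more with FDR below 0.05. Your wells are technical replicates, and flanking changes can shift enrichment substantially either way, so also check that the cutoff exceeds the scatter among substitutions well outside the epitope, and raise it if necessary. Leave cysteine variants out of that scatter, because in this assay an added cysteine tends to lower enrichment wherever it sits. Check for this by taking their median change across the flanks, and judge cysteine variants within the epitope against that baseline. Call a change tolerated only if its confidence interval excludes a twofold loss, leaving the rest uncertain.

Plot position against replacement residue with geom_tile, using a diverging scale centred on zero, dots for the native residues and grey for missing data. Add the median effect per position above it. Lead with the lower concentration if the parent signal is strong, since saturation hides modest losses. If the cysteine row is low throughout, note in the legend that those squares alone don't indicate contacts.

Needed residues will appear as columns where most substitutions largely abolish binding, and the truncations should agree with those boundaries. Describe them as required for binding, since substitutions can also alter peptide shape, particularly where only proline has an effect.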